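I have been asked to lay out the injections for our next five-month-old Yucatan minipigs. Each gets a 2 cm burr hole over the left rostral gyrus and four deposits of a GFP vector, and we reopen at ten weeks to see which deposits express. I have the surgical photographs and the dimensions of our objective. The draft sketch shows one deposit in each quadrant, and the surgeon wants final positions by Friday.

What I need is cortex that will still be exposed in week ten. These skulls are growing, and remodeling tends to bury the lateral part of the field while leaving the medial part visible. The sketch could cost me both lateral deposits. I'll put all four in the medial half, spaced front to back, clear of the sagittal sinus and its veins, with room for the objective. No safe margin is established, so I'll record rim distances at both surgeries. If a deposit is missing, we'll follow its photographed vessels and extend the hole laterally before calling it negative.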